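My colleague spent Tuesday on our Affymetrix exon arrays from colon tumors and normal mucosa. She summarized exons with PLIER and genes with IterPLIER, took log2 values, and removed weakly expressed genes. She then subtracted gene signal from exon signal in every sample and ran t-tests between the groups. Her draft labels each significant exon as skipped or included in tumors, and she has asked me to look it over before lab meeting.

The summarization needs redoing before she presents. IterPLIER tends to stretch gene changes beyond the matching PLIER exon changes. Her subtraction therefore overcorrects, making exons seem skipped wherever a gene rises in tumors and included wherever it falls. Removing weak genes does not prevent this. She should rerun exons and genes with `apt-probeset-summarize -a rma` and repeat the tests on its log2 output. For both versions, she should plot the splicing index (exon change minus gene change) against gene change. A downward slope points to the artifact, and the RMA version should be about flat.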